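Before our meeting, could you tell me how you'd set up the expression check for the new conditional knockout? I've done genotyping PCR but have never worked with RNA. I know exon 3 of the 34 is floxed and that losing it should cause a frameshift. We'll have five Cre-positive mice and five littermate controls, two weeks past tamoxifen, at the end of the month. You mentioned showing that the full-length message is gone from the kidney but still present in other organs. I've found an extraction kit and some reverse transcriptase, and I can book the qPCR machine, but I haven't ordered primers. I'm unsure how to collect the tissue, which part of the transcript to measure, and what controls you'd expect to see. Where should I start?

Start by ordering primers that depend on exon 3, with one inside it and the other in exon 2 or 4. Use Primer-BLAST to design two pairs giving 80 to 150 bp products, and check in Ensembl which isoforms contain that exon. A distant assay alone could mislead you, because frameshifted RNA may escape decay and shorter transcripts may start downstream. Also order an exon 2 to 4 pair to check the deletion on a gel, a downstream pair to see what message survives, and two references, such as Hprt and Tbp.

Collect kidney, liver, heart and any other organ known to express the gene. Within minutes, snap-freeze duplicate 20 to 30 mg pieces in liquid nitrogen and store them at −80°C. Without nitrogen, soak thin pieces in RNAlater overnight at 4°C before freezing. Sample the same kidney region every time, and save tissue for recombination PCR, protein and histology.

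Using RNase-free supplies, homogenize in lysis buffer before the tissue thaws, and include a DNase step. Look for an A260/280 near 2.0 and intact ribosomal bands, then reverse transcribe 1 µg per sample with random hexamers. Run SYBR triplicates with 2 µl of tenfold diluted cDNA and 300 nM primers for 40 cycles, annealing at 60°C.

I'd expect no-RT and water controls, single melt peaks, and a dilution series showing 90 to 110% efficiency. Your Cre-negative littermates should get tamoxifen too. Compare genotypes within each organ by ΔΔCt, plotting each mouse as one point, and sequence the shorter exon 2 to 4 product to confirm the frameshift.

Exon 3 signal should fall in kidney and hold steady elsewhere. It probably won't reach zero, because cells without Cre keep the gene. If the drop is modest, staining sections or enriching the targeted cells will help separate dilution from poor recombination. Practice the whole workflow on a spare wild-type kidney before the end of the month.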